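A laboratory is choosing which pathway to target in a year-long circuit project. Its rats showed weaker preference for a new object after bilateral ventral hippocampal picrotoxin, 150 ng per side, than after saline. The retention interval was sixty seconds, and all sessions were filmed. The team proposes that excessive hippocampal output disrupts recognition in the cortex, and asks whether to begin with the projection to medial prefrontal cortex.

The usual approach treats the lost preference as memory failure and picks a downstream target, but it leaves two leading explanations untested.

**1. What are those explanations?**

They are seizure activity and reduced object sampling. Despite its subconvulsive reputation, this dose can bring on seizure-related behaviour in a majority of rats and lessen sample exploration. Aversive stress is unnecessary, and 100 ng can also do it.

**2. What should the team do before committing?**

Because experience varies among laboratories, it should examine its own films. It should tally wet dog shakes, facial twitching, wild running, clonic jerks and lost posture, and compare sampling across treatments. It should then relate both to (novel − familiar)/(novel + familiar). If the deficit accompanies either, the next step is a lower-dose pilot, with electrophysiology to detect nonconvulsive seizures.

**3. Would a clean deficit at sixty seconds implicate the cortex?**

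It would not by itself, because dorsal hippocampal inactivation can impair performance at that interval. The team should run counterbalanced dorsal and ventral muscimol infusions. If ventral disinhibition impairs performance while ventral inactivation spares it, connected regions are implicated, possibly including the dorsal hippocampus.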